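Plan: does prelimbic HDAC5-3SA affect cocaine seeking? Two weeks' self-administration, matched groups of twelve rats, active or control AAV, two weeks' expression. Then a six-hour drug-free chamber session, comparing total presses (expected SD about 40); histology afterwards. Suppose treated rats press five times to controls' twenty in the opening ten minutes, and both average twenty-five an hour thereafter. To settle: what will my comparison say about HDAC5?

A drug-free session measures seeking most directly at the start, before unrewarded pressing brings extinction. A six-hour total pools that brief window with everything afterwards.

Here the remaining 350 minutes add about 146 presses to each group, giving 151 versus 166. With SD 40 and twelve rats each, the standard error of the difference is about 16, so the 15-press gap gives t ≈ 0.9 and p ≈ 0.4.

The comparison will most likely show no significant effect, despite a 75% fall in initial seeking, and so cannot rule out a role for HDAC5. Prespecify the first ten minutes as the primary outcome, and analyse the binned time course too.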